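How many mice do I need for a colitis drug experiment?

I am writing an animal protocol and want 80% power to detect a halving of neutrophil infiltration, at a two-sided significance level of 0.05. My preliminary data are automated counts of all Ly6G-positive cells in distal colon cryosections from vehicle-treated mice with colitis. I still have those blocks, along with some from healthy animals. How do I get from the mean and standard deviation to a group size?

Recount your preliminary tissue with an independent neutrophil marker and an epithelial exclusion before calculating anything. Distal colonocytes carry plenty of Ly6G even without colitis, though proximal epithelium has little or none. Your mean and variance therefore partly describe surviving epithelium. A protective drug could halve neutrophils while raising the Ly6G count, and extra mice would not remove that bias.

Cut sections at one distance from the anus and label neutrophil elastase, EpCAM and nuclei. Identify epithelium first, then count elastase-positive, EpCAM-negative cells, handling crypt abscesses and intraepithelial cells manually. Express each mouse's total per millimetre of muscularis mucosae. This scoring has not been benchmarked, so check for lobed or ring-shaped nuclees and confirm that healthy distal blocks give almost zero.

With the corrected mean m and between-mouse standard deviation s, a starting estimate is:

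Mice per group ≈ 16 × s² / (0.5 × m)².

Round up and allow for losses. If counts are strongly skewed or the answer is small, refine it by simulation.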